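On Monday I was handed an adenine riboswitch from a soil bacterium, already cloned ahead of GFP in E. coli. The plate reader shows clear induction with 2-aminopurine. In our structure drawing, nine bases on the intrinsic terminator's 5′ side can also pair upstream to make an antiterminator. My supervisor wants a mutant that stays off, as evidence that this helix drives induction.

I could flip all nine terminator pairs, keeping complementarity, GC content and the U-tract. But that could leave the switch stuck on, because as few as four loop-end flips can damage a terminator. A good predicted folding energy won't exclude this.

I'll therefore make two cumulative series, adding one flip per construct, starting at opposite ends of the overlap. I mustn't skip two or three, which might be my entire window. Those numbers have little evidence behind them, so I need my own controls.

For wild type and every mutant, I'll also delete the aptamer, including the antiterminator's upstream strand. That construct's fluorescence, F, gives readthrough as (F − B)/(C − B), with B from cells lacking GFP and C from a matched terminator-free reporter.

I'll keep mutants with near-wild-type readthrough and compare their full switches with and without 2-aminopurine. If the smallest effective mutants from both series stay dim, our model is supported. A bright mutant with a leaky control only tells me I broke the terminator.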